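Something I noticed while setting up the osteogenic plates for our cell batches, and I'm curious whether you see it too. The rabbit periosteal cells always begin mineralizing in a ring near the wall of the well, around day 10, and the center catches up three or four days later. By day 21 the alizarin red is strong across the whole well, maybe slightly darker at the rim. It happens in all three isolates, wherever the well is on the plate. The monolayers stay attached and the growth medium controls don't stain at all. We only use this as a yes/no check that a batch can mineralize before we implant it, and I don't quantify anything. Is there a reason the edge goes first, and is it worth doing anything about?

That's a common pattern in osteogenic cultures, and I wouldn't change anything. Strong staining across the well by day 21, attached monolayers and clean growth medium controls add up to a clear pass.

The edge most likely goes first because it starts with slightly more cells. The meniscus leaves a deeper column of suspension near the wall, and any swirling during plating affects where the cells settle. Denser areas reach confluence and build a collagen matrix sooner, so they mineralize a few days ahead. Since it happens wherever the well sits, evaporation from the outer wells is an unlikely explanation. If you're curious, compare the rim and center under phase contrast the day after seeding.

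Should you ever want more even wells for a figure or for quantification, these habits help:

- Seed a well-mixed suspension in the full working volume, since small volumes exaggerate the meniscus effect.
- Rock the plate front to back and side to side, then leave it level for 15 to 20 minutes before incubating.
- Wait until the center is confluent before inducing.

For your batch check, keep scoring at day 21 so that a lagging center isn't mistaken for a weak batch. Add medium gently late in the run, because the dense rim is usually where a sheet begins to peel.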